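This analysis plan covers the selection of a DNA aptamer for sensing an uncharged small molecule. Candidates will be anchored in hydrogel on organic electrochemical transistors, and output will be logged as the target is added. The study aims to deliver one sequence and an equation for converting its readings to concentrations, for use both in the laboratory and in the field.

These readings originate in the shape change that accompanies binding. Because temperature sets the starting shape, it can abolish or invert the response while the target still binds, making a single-temperature ranking unreliable. We will therefore titrate every candidate at several temperatures from 18 to 37 °C and at each service temperature. Signed changes S will be fitted against concentration c separately at each, using S = Smax·c/(K + c) and permitting negative Smax. Selection will require a reproducible dose response at the service temperature, whose fit alone will convert readings.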